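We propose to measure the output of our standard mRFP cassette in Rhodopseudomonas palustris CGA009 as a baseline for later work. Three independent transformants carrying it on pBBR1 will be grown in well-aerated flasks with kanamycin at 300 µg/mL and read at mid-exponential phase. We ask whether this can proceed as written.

Review. The fluorophore's need for oxygen is met by the aerated flasks. The other question is whether an added load will survive outgrowth, since cells that shed one can multiply and depress the average. That requires selection to let many of them through. In this strain, kanamycin apparently does so with lacZ cargo or an RSF1010 origin, leaving fewer plasmids than chromosomes, so gentamicin is the general default.

This proposal, however, specifies pBBR1 with mRFP, grown aerobically. For that combination, kanamycin and gentamicin give similar fluorescence and both hold roughly fifteen plasmids per chromosome. Rebuilding would gain nothing. I recommend running the three transformants with kanamycin at the stated dose and reporting their output as the baseline for this construct.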